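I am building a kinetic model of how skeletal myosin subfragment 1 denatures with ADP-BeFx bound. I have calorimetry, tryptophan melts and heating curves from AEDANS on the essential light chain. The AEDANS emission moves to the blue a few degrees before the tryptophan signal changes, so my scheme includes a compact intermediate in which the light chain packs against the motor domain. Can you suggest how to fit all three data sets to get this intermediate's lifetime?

Test the intermediate before fitting it. You have inferred packing from a blue shift, but this dye can be about 5 nm bluer on the free light chain than on the bound one. Your fit could assign a lifetime to a compact state when the chain has actually left.

1. Record unheated spectra of free and bound labelled chain in the same buffer. This matters most, because their difference predicts the signal for release. Evidence for its direction is limited, so use your own construct. If the spectra match, release alone cannot explain the step.

2. Excite at 365 nm, calculate L = I450/I535, normalize it and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] for midpoint T0.5 and width d.

3. Heat the free chain alone. A flat L suggests that the step needs the complex.

4. Compare labels near and far from the proposed contact. Similar transitions favour wholesale unfolding or release over a local change.

5. Repeat with an equal mass of αB-crystallin to delay aggregation. An unmoved step argues against burial in aggregates. Omit this chaperone from tryptophan runs, since it contains tryptophan.

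6. Withdraw aliquots during heating, cool them, spin at 140,000 g for 20 minutes and run the supernatants on gels. Light chain remaining after the heavy chain has pelleted supports release, although trapping in aggregates can hide some.

7. Align the dye curve with calorimetry and tryptophan I320/I365, which follows the motor domain. Run everything at 1°C/min, because denaturation is irreversible. A step near the first calorimetric transition, ahead of motor melting, points to the regulatory domain.

If the checks agree, replace the compact intermediate with regulatory-domain unfolding accompanied by probable dissociation. Model these as one event, since the tests cannot order them, and do not derive a release rate from pelleting, which depends on heavy-chain aggregation.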